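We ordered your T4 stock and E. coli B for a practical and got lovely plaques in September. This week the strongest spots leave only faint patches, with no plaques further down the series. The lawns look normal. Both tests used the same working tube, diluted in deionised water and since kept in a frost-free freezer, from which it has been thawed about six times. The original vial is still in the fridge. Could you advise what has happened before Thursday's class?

The working tube has most likely lost its titre. T4 tolerates freezing and thawing poorly, especially in deionised water, and a frost-free freezer adds warming cycles of its own. Normal lawns make a host problem unlikely, and the refrigerated original should still be good.

We suggest testing it today, or by Tuesday if possible, to leave time for a repeat.

1. Make a fresh tenfold series from the original vial down to 10⁻⁸, changing tips at each step. Use SM buffer (100 mM NaCl, 8 mM magnesium sulphate, 50 mM Tris-HCl at pH 7.5 and 0.01% gelatin), or sterile nutrient broth or LB.
2. Mix 100 µl of a fresh E. coli B culture with 3 ml of 0.5 to 0.7% top agar at about 48 °C. Pour it onto a dry plate and let it set for 15 minutes.
3. Spot 10 µl of each dilution, along with the old working tube and a diluent control. Let the spots soak in, then incubate inverted at 37 °C overnight.
4. Count a spot with separate plaques and calculate the titre. For example, 20 plaques at 10⁻⁶ means 2 × 10⁹ PFU/ml.

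If the original plaques well and the working tube does not, discard the working tube. Make the class dilutions on Wednesday or Thursday, choosing a range that reaches about 5 to 20 plaques per spot, or 30 to 300 per whole plate.

If both perform poorly, repeat with fresh top agar and a culture grown from a single colony of the supplied host, and contact us straight away about replacement stock. Provided you get some plaques, you can also flood a nearly cleared plate with 5 ml of SM buffer for a few hours, then centrifuge, filter and titre the liquid.

From now on, keep all T4 stocks at 4 °C in buffer or broth. Save a good test plate in the fridge as a backup demonstration for Thursday.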